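Why should fresh medium spoil a recording? I have been reading about BeHAPe cells, a human line used to study sodium channels. Fresh medium or vigorous pipetting makes their membranes blister, hindering electrode seals, probably because of an unintended mutation. Medium in which cells have already grown helps. Evidently a routine change of liquid can alter the cells one meant only to prepare.

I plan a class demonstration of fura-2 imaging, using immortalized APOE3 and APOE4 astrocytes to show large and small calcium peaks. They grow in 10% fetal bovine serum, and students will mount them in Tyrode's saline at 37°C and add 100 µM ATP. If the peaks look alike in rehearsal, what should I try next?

My equivalent of fresh medium is the Tyrode's, which abruptly takes away serum. Nothing about blisters predicts the result, but in these astrocytes 2-5 minutes without serum lifts APOE3 peaks to APOE4 levels, probably through lipoprotein loss. I could wrongly discard a good pair of lines.

I don't need conditioned medium, since ordinary complete serum restores the difference in five minutes. I will rehearse with 10% serum in both bath and ATP solution, expecting APOE4 peaks about 2.5 times higher. If they still match, I will check dye saturation. One group can try serum withdrawal as its own experiment.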